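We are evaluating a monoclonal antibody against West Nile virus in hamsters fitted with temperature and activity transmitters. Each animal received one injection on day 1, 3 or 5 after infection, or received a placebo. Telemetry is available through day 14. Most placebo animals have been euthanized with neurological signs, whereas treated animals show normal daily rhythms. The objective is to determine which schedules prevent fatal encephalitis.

The primary outcome will be survival to day 120, with humane euthanasia counted as death. Day 14 results will be labeled interim, because normal telemetry is expected whether disease has been prevented or postponed. After a single dose, a neurotropic virus can resurge in two to three weeks, and immunocompetent animals can succumb over two months after infection.

Recording and daily examinations will therefore continue throughout. Transmitters cannot locate virus, so we will assay the inoculation site, cord and brain by quantitative RT-PCR at every necropsy, including those of healthy survivors. We will measure antibody half-life and estimate the remaining fraction as 0.5^(days since dosing/half-life), without assuming that residual antibody excludes relapse.

Each schedule will have its own survival curve and confidence interval. We expect the earliest to perform best, but will test this because limited evidence suggests the order can reverse.

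These expectations come mainly from mice and vary between laboratories. The analyst must check the full hamster records for late illness before calling any schedule protective.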